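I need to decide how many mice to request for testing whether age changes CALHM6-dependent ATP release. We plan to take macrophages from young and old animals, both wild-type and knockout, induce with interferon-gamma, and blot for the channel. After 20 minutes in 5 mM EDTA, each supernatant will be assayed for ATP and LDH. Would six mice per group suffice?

Fragile old cells might leak ATP, but the LDH readings should flag that.

What nothing checks is whether the protein gets to where it operates. Undelivered molecules contribute no signal, however plentiful. One NADPH sensor with a long linker is expressed and correctly addressed, yet for unknown reasons never builds up in mitochondria.

CALHM6 probably also sits short of its destination, the surface, until recruited. Unlike CALHM1, it gives no measurable release after a short chelation. If old cells behave the same way, I would be comparing zero with zero, and any number of mice would suggest that age is irrelevant.

I'll base the request on a pilot with resting cells in normal calcium-containing medium. They'll have three uninterrupted hours with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 to curb ATP loss. After subtracting inhibitor-only wells and the knockout response, I'll calculate group size from the variation between mice.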